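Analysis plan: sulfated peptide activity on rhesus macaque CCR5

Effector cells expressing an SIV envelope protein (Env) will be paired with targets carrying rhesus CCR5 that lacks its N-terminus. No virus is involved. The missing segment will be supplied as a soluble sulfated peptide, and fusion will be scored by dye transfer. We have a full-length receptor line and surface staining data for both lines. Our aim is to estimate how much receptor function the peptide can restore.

The primary estimate will come from wells that contain peptide throughout a warm, fusion-arrested preincubation. Engagement of truncated CCR5 appears to take hours and to require bound peptide, so late addition wastes the hold. In direct 37°C coculture, Env probably inactivates before assembly finishes.

We will first find each receptor's warmest nonfusing temperature, including peptide with the truncated form. Starting guesses are 27°C for truncated and 18°C for intact CCR5. Cells and 200 μM peptide will be combined together, held for two hours, warmed to 37°C for two hours without washing, and imaged. The intact reference will be held at its own temperature.

F is fused cells divided by fused cells plus unfused targets touching an effector. Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

Controls given saturating gp41 inhibitor just before warming should show essentially no transfer. Because the timing evidence rests on one Env, we will include direct-coculture and late-peptide wells and extend the hold until rescue plateaus. We will report receptor densities and describe the result as capacity under favorable conditions.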